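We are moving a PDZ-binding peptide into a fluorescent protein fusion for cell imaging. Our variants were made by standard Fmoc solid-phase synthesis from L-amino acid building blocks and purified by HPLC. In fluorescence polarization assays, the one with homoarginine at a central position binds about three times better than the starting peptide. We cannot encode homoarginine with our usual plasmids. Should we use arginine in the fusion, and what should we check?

Use arginine, and confirm binding as part of your normal validation of the fusion. It is the closest encodable residue and carries the same charged group.

A natural replacement becomes a much less safe bet when the improved molecule was produced by thiol addition to dehydroalanine. Such material contains both configurations at the modified alpha carbon, and its activity might rest on the D epimer or on a conformation acquired during the reactions. Your peptide was assembled from L building blocks, so it already has the stereochemistry that a cell will produce. There is no epimer mixture to investigate and no modification treatment to imitate.

Clone the arginine version and the starting peptide in the same vector, with a flexible linker. Put the fluorescent protein on the amino-terminal side, because PDZ domains usually recognize a free carboxyl terminus. Compare the two fusions by competition in your polarization assay. Arginine is one methylene shorter than homoarginine, which may change the affinity, and this ordinary measurement will show whether it matters. Then proceed to imaging.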